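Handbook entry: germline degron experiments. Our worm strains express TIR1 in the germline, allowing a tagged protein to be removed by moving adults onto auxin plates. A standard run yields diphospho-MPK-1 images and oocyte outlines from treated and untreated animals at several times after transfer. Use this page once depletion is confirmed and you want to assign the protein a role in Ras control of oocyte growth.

1. Mark treated and untreated gonads with different antibodies, then stain and mount them together, fixing exposure on wild type. Separate processing can mimic a response.

2. Follow early pachytene, midpachytene, loop and proximal oocytes independently. Small oocytes under activated Ras are attributed to early pachytene activation. A brightening loop is insufficient: rskn-1 loss causes one while opposing activated Ras and deepening the weak mpk-1 defect.

3. Repeat depletion in both activated let-60 and weak mpk-1 strains, allowing time for pachytene cells to become oocytes. This is the deciding test. If depletion eases the first strain's small oocytes and further enlarges the second's, the protein supports this output. Opposite shifts suggest inhibition.

4. Include 20 and 25 °C, with auxin-treated untagged controls, because temperature can alter even null phenotypes and treatment could have its own effects.

5. Seek corroboration from phospho-HTP-1 and from pachytene nuclei persisting past the loop, which fit weakened signaling.

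6. Before using lip-1 as a reference, measure its relevant region and output. Groups disagree over which way its loss moves germline signaling.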